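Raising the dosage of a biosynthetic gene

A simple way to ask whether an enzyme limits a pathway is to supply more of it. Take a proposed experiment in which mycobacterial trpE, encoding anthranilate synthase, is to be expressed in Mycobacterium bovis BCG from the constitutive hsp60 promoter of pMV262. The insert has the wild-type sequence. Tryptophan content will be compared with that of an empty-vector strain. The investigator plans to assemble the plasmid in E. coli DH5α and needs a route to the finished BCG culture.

The choice of cloning host depends here on the allele. Two feedback-resistant forms of mycobacterial trpE, Ser67Ala and His170Asn, encode enzymes that escape inhibition by tryptophan. Placed behind hsp60 in pMV262, they consistently fail to clone in DH5α, and they are obtained by electroporating the ligation directly into BCG.

The present insert is wild type. Its product retains normal feedback control, and this gene clones in DH5α with this very vector and promoter. The conventional route is therefore correct. It also provides plentiful, verified DNA before any time is invested in a slowly growing host.

Ligate the insert into the prepared vector, transform DH5α, and select with kanamycin. Isolate plasmid and confirm it by the usual digest and sequencing. Electroporate that plasmid into competent BCG, treating a second portion of cells with empty pMV262. After recovery in antibiotic-free broth, select on 7H11 agar with 25 µg/mL kanamycin at 37°C for three weeks. Identify the transformants in the routine way and proceed to the tryptophan measurements.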